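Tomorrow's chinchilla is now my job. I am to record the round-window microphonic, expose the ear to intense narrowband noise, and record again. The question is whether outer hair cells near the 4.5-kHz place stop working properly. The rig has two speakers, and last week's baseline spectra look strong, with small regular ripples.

I'll saturate those cells with a 4.5-kHz suppressor at 55 dB SPL and subtract complex probe responses, unsuppressed minus suppressed.

Where should my 30 dB SPL probe go? Beside the suppressor, it would peak on those cells, whose currents would largely cancel. Ripples notwithstanding, I'd expect a residual about 18 dB below the full microphonic. At 2.15 kHz, it drives them nearly in phase, leaving one only about 8 dB down.

I'll use 2.15 kHz and assign any loss to the 4.5-kHz place, where the suppressor acts.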